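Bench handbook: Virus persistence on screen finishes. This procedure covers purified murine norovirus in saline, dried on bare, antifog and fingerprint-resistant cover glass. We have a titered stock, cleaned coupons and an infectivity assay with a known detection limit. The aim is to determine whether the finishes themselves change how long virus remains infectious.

1. Photograph a 2 µL saline drop beside a scale on each finish. Identical drops can wet areas differing severalfold.
2. Calculate density as concentration × volume / wetted area. Ignore coupon size, because virus occupies only the footprint. Denser deposits last longer, and tenfold crowding can extend survival severalfold.
3. Match density across finishes, starting several logs above detection. This is the essential step, because beading otherwise masquerades as protection. Spread equal doses and volumes over equal marked areas, watching for retraction or escape.
4. If liquid will not stay in place, set concentration to target density × footprint / drop volume. Report doses and drying times, since these remain unequal.
5. Include a tenfold lower density on every finish to measure its influence in your system.
6. Sample at fixed temperature and humidity until virus is undetectable. Fit log titer against log time, omitting zero and allowing curvature, to estimate crossings of one detection limit with confidence intervals.
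7. Plot log survival time against log density. Separation at matched density suggests effects beyond spreading.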